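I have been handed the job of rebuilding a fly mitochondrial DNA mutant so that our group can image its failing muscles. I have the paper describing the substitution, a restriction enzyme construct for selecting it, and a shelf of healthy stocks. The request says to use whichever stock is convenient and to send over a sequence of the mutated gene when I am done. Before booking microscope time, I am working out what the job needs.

What stands out is that nobody has specified the mother. She supplies the entire mitochondrial genome, and the published defect may need a second variant that did nothing noticeable in the original stock. The precedent is CoI T300I, which is lethal at 29 °C alongside CoIII leucine 109 but rescued by proline. Most stocks have proline, as did the w1118 examined. A convenient donor could therefore give me the correct mutation in a healthy fly.

My first task is to get the original mutant's or parent stock's sequence and compare the full coding region with our own cultures, drivers included. I will use the original lineage if possible, or otherwise the nearest match with any known required variant. I will promise no phenotype until I have checked this.

Every cross must then use females of that lineage, with males delivering the transgenes. I cannot repair a wrong haplotype later through fathers. In the recovered lines I will verify the target, any partner site and homoplasmy. A silent mutant from the same selection can be my control, and I will backcross all lines to one nuclear background. A small pilot comes before the imaging. If the mutants look well, I will recheck the partner site, retain any suppressed line and start again with the right donor.

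Should unexplained rescue remain maternal after backcrossing, I would mix the mutant and suppressing genomes by cytoplasmic transfer, then select recombinants with a germline enzyme cutting each at a different place. I would need thousands of females, as perhaps 1–10% yield any. Among recombinants keeping the mutation, I would locate the segment common to rescued lines and shorten it with a closer cut. I would exclude leftover wild-type genomes by cutting them selectively, then remake the mutation in a stock naturally carrying the candidate.

One known pair cannot tell me how common this is, and nuclear modifiers are still possible.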